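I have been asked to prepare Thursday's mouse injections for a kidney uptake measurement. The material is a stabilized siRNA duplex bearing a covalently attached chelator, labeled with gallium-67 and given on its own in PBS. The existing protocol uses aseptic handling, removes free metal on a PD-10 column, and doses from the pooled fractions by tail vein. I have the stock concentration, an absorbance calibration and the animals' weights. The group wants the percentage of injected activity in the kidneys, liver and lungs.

Does anything need to happen between the column and the syringe? I know that when siRNA is packed with a polycation into nanoparticles, desalting into PBS can produce micron-sized clumps that may catch in the lungs. For such a preparation I would put the pool through 0.22 µm PVDF and base the dose on the filtrate.

This duplex, however, is given on its own. It is a soluble, negatively charged molecule a few nanometers long, with no polycation to bridge it to its neighbors. There is no electrostatic assembly for the resin or the salt to destabilize. I have no reason to add an aggregate removal step or a particle sizing rehearsal, and I will follow the protocol as written.

1. I will equilibrate the column with about 25 mL sterile PBS, load the labeling mixture, and collect fractions of about 0.2 mL.
2. I will count each fraction and read its absorbance at 260 nm. The duplex should emerge ahead of the small molecules, and I will pool the early fractions where both readings peak.
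3. I will confirm radiochemical purity by thin-layer chromatography, since unbound gallium has its own distribution and would distort the organ values.
4. I will measure RNA concentration and activity per milliliter in the pool, because the column dilutes the sample.
5. I will calculate each volume as dose per kilogram × mouse mass ÷ pool concentration, then check that it is within our approved limit and gives enough counts.
6. I will assay each syringe before and after injection, keep a counting standard, and correct all readings for decay to the same time.

Our normal sterility requirements still apply. Each organ's result will be its activity divided by the net injected activity, multiplied by 100. The measured pool is the right basis for Thursday's doses.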